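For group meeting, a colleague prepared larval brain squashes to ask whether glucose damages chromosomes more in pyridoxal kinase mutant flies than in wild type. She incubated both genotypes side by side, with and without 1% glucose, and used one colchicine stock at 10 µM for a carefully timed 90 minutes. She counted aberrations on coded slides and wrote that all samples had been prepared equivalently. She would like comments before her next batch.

The handling was equivalent, but the arrest probably was not. Glucose leaves roughly four in ten mutant mitoses with spindles that survive this colchicine treatment. She should look for anaphases and stain parallel brains for tubulin. Next time, all groups should have 1.7 mM tyrosine for the whole incubation, which about halves resistance. Pyridoxal phosphate is unsuitable because it reduces breakage along with resistance. Her present counts remain usable, since tyrosine has no apparent effect on breakage. That rests on little evidence, so she should compare glucose-treated mutants with and without it.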